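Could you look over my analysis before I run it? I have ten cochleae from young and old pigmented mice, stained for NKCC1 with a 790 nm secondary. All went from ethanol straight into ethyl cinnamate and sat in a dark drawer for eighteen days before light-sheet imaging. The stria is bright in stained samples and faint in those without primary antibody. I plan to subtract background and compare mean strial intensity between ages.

Strial background depends on the storage solvent as well as the wait. More than a week or two in dibenzyl ether brings nonspecific fluorescence, particularly at 790 nm, that can swamp real staining. Yours were cleared and kept only in ethyl cinnamate, where signal and background hold for several weeks, so eighteen days is fine. Your faint controls support that.

Proceed as planned. Segment the stria consistently, subtract the strial mean of age-matched controls acquired at identical settings, and compare the groups using one value per mouse. No storage correction is needed.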